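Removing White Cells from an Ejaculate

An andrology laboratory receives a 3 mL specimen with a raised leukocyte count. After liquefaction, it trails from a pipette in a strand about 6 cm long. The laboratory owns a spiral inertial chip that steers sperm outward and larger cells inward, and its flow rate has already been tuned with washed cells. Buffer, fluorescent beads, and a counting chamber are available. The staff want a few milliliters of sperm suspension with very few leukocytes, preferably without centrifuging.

Highly viscous semen can shift leukocyte-sized particles into the sperm outlet even after 50-fold dilution, while the sperm stream stays exactly where it belongs. Expect the great majority of those particles to carry over at first, however good the sperm yield looks.

The working explanation is that gel-like material gathers along the inner wall and displaces them, an effect that viscosity calculated from the dilution factor would miss. Recirculation appears to fragment and remove this material. The first one or two passes therefore mainly condition the fluid, and only subsequent passes purify.

1. Grade the specimen by thread length. Up to 2 cm is low viscosity, 2-4 cm is intermediate, and over 4 cm is high. Anticipate interference in both upper grades, which include this specimen. Washed or low-viscosity samples should need no conditioning.
2. Dilute 1 mL to 50 mL. Each pass roughly halves the volume, leaving about 3 mL after four. Make sure this exceeds the dead volume, remembering that parallel chips add dead volume and may cost you a necessary pass.
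3. In a test portion, add fluorescent 10-µm beads to mimic leukocytes and 6-µm beads to trace sperm.
4. Pump at the established flow rate. Discard the inner output and reload the outer output, planning on four passes. Continue even if early removal is poor.
5. Count sperm and beads after each pass, and image the channel to confirm that the large beads move back to the inner wall.
6. Calculate overall carryover as c1 × c2 × … × cn, using the bead fraction actually retained in each pass. Extrapolating from the first greatly understates the eventual purity.
7. Finish when purity meets your target. If focusing never returns, dilute further or prewash.

Expect to keep roughly four-fifths of the sperm, about ten times as concentrated as in the diluted feed, with no selection for motility or viability. The mechanism is unconfirmed, and the evidence covers one channel design, few donors, and beads, so verify removal of real leukocytes on your own chip.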